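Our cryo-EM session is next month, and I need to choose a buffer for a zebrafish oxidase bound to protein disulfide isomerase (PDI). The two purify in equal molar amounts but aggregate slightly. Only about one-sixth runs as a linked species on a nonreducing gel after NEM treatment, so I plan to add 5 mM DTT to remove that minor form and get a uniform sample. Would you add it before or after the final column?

A nonreducing gel shows only the disulfides that survive unfolding. PDI's resolving cysteine can apparently remain buried during NEM treatment, whatever the dose, and then sever the link to its partner in SDS. Your one-sixth is therefore a floor. With equimolar recovery, nearly all your particles could be linked, and DTT could take them apart.

Leave it out until you have done the following.

1. Prepare complexes with alanine replacing the resolving cysteine, in each active site separately.
2. Block these and wild type with 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C.
3. Score linkage as 1 − (nonreduced monomer ÷ reduced monomer) at matched loading, accepting only adducts with wild-type mobility.
4. Check whether a stable oxidase lacking its suspected linking cysteine still retains PDI.

If linkage climbs sharply in step 3 and association vanishes in step 4, tackle aggregation through salt or pH instead. The PDI mutant may overrepresent the native bond, so also check a DTT-treated wild-type aliquot by size exclusion before committing your sample.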